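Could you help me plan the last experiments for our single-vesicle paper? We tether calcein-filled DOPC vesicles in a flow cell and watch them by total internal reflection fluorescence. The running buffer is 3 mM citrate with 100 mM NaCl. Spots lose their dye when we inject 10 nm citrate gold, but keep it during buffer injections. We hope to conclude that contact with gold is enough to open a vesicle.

That claim needs a run without the NaCl. In low salt, such particles can attach to and deform DOPC while the dye stays inside. Your buffer injections would look uneventful even if opening required salt and gold together.

1. Make a second running buffer with sucrose replacing NaCl, at unchanged citrate and pH. Match both buffers to the vesicles' internal osmolarity.
2. Using one preparation and fresh channels, record gold and mock injections in each buffer, with identical dosing and illumination.
3. Compare the fractions of vesicles emptied. If gold empties them only in saline, conclude that opening depends on salt.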